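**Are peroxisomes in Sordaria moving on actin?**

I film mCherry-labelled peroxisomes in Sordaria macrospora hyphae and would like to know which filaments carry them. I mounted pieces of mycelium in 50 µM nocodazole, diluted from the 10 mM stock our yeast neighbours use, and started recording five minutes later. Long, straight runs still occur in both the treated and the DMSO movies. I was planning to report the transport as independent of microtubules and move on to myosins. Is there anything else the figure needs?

**Best answer**

It needs evidence that the microtubules were gone. Your dose comes from budding yeast, and it can be severalfold too low for a filamentous fungus filmed within minutes. In the related Podospora anserina, immediate depolymerization takes about 350 µM, and bundles can survive 175 µM. Any bundles left in your hyphae could be carrying those peroxisomes.

1. Make a new stock at 10 mg/mL (33 mM) in DMSO, warming it gently if necessary. The DMSO percentage is 100 × final concentration ÷ stock concentration, so your neighbours' tube would give 3.5% at 350 µM.
2. For 350 µM, use 10.5 µL of the new stock per mL of final mounting medium, which gives about 1.1% DMSO. Match that in the controls. Dilute at the last moment and look for crystals, as the drug is poorly soluble in water.
3. Do the titration before anything else is scored, because it matters most. Mount a fluorescent tubulin strain in roughly twofold steps from 30 to 350 µM, with the same kind of hyphae, the same mount and your five-minute wait. Take the lowest dose that clears the bundles.
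4. Repeat your movies at that dose, preferably with tubulin and peroxisomes labelled in the same cell. Continued runs are inconclusive if you cannot see the microtubules.
5. Measure the fraction of peroxisomes making directed runs, and their speed, over entire recordings so that ordinary pauses do not count as arrest.
6. If the runs stop, wash the drug out and look for recovery, since a high dose might be toxic. Also see whether untreated peroxisomes follow bundles, and test actin separately with latrunculin B.

The Podospora figures rest on thin evidence from tagged tubulin, and results elsewhere are mixed. Sordaria may need much less, so let your own series decide.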